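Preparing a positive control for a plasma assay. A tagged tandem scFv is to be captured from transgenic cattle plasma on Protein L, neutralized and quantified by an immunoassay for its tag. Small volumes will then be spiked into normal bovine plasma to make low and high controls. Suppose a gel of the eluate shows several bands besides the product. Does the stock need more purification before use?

Extra bands are expected. Protein L capture of a tandem scFv from bovine plasma also recovers bovine IgG, albumin–product complexes and kappa light chain, despite charts that list no binding to bovine immunoglobulin. This matters when the product is wanted as a purified protein, or when total protein is taken as its concentration. The cleanup then is to collect the flow-through from Protein G, which holds most of the IgG, and to reduce albumin by size exclusion, with some kappa chain remaining.

Check where this stock is going. It will be added to bovine plasma, which already holds far more IgG and albumin than a small spike contributes. Removing them first gains nothing. Its concentration also comes from the tag, which the bovine proteins lack, so they aren't counted as product.

Calculate the spike volume as the target concentration times the final volume, divided by the stock concentration from the tag assay. Include unspiked plasma as the blank, and make up the controls directly from the neutralized eluate.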